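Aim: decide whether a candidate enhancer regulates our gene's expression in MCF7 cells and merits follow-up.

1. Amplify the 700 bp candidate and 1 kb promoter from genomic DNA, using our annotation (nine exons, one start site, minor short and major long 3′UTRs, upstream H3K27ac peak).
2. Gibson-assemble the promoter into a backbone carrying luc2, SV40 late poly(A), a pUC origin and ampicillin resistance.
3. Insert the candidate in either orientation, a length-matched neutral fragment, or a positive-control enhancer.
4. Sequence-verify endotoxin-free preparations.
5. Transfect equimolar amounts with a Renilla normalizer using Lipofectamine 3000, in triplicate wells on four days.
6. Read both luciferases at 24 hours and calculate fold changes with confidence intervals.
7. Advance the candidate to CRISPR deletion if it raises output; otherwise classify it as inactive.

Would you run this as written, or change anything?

Luciferase output reflects both how often transcription starts and what fraction of transcripts become finished messages, so I want to know whether this construct leaves room for each to rise. For initiation, the design looks sound. The native promoter addresses compatibility, the single start site removes ambiguity, and the neutral fragment and two orientations cover spacing effects. Abundant plasmid could exhaust transcription factors, but the positive enhancer should reveal a generally unresponsive assay. Twenty-four hours is ample for luciferase to accumulate.

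The two 3′UTRs give me more pause. A minor short form suggests that the proximal polyadenylation site is weak and often bypassed, although differing RNA stability could also contribute. Enhancers can influence cleavage at such sites, plausibly through processing factors recruited to the promoter and carried with the polymerase. The reporter replaces that potentially regulated step with the very efficient SV40 late signal.

As a rough illustration, suppose the native proximal site processes 20 percent of passing transcripts and the enhancer raises that to 60 percent. Production of the short message would triple without any extra initiation. If SV40 already processes roughly 90 percent, the same activity could raise output by only about a tenth, which would be lost in transfection variation. An ordinary positive-control enhancer would still work, making the negative result look trustworthy. Yet in the cell, switching UTRs could change message stability, translation or localization.

A false positive troubles me less, because CRISPR deletion would test it at the real locus. A negative gets no such second look, and the final step discards it as inactive.

I would make two changes. Add parallel candidate and neutral constructs in which the gene's proximal polyadenylation site, with its flanking sequences, replaces SV40, and advance the candidate if either reporter responds. Also describe a double negative only as showing no activity in these plasmids. I am fairly sure the present design risks missing this kind of regulation, though much less sure that your candidate uses it.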